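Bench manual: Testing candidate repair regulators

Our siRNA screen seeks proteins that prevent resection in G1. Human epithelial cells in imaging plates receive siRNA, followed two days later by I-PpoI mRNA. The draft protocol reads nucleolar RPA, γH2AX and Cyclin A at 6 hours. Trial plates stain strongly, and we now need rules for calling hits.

Call hits while control G1 cells are still negative. They normally acquire RPA from about 4 hours, so a 6-hour readout can conceal the restriction we want to disrupt.

1. Run control plates at 0, 1, 2, 4 and 6 hours, because the window varies between lines.
2. Screen at the earliest time with clear damage in both Cyclin A classes and S/G2 RPA above background, usually 1–2 hours. Premature G1 resection should stand out then.
3. Require similar γH2AX across classes and wells, so that unequal cutting cannot mimic regulation.
4. Define positivity against inactive nuclease, counting internal and peripheral nucleolar foci, since RPA can precede caps.
5. Compute the RPA-positive share of damaged cells per class. Flag knockdowns that raise the G1 share above nontargeting controls.
6. Validate hits by MRE11 inhibition and phospho-Ser4/Ser8 RPA2 staining to tie the signal to resection.
7. Log late G1 effects separately. They might concern persistent, repeatedly cut sites, although that explanation has not been tested.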